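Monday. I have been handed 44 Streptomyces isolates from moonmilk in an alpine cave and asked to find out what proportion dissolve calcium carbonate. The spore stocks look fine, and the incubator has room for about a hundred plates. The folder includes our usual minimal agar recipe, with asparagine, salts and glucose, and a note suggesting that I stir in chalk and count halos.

My instinct is to keep the glucose, since sugar yields acid. But on minimal agar it can suppress clearing by cave Streptomyces, and I might lose over half my positives. Its helpful effect on dilute nutrient agar is no guide here.

So my main plate gets no sugar. Per litre, I need 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. A few isolates may need sugar, so each also gets a twin plate with 5 g/l glucose. That makes 88 plates, leaving room for uninoculated controls. I will skip nutrient agar.

After four weeks at 28°C, I will note growth and halos in separate columns, because a thriving colony can still be suppressed. I will report the recipe, each medium's positive fraction, and the fraction positive on either as a minimum.

The evidence for suppression is limited, so does it apply to our cave? Counting isolates that clear only without glucose against those that clear only with it should tell me.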